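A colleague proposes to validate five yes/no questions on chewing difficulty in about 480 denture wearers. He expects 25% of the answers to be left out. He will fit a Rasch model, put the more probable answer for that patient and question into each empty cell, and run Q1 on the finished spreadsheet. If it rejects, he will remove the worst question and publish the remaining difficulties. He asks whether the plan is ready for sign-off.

The filling step has to change. Choosing the more probable answer rounds the prediction, and with a quarter of the cells treated that way, Q1 will usually reject even if all five questions are sound. This holds for entirely random omissions too, so his rule could easily remove a good question.

He should run marginal maximum likelihood on the answers patients actually give, with pairwise H for scalability. False rejection then lies far closer to 5%, though still above it.

Should he want a filled spreadsheet, he can sample each missing answer, with probability 1/(1 + exp(δ − θ)) of yes for item difficulty δ and patient level θ. Patients with fewer than three answers keep just those. Sampling gives about the nominal rejection rate but narrows the difficulties, so the published difficulties and latent variance must come from the unfilled data.

He can check his design by simulating from that fit and comparing results before and after random and trait-related deletion. I would sign off with these changes, provided that removing a question requires misfit that persists with sampled answers or complete forms.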